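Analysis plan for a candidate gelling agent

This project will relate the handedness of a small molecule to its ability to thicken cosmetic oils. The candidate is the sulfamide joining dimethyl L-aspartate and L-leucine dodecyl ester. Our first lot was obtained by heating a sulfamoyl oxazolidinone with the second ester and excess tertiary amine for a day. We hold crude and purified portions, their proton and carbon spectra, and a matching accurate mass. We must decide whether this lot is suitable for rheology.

The deciding measurement will be the diastereomer ratio, which accurate mass cannot supply. Extended exposure to hot base may have inverted either α-centre, so we will anticipate two sets of signals, possibly of similar height.

We will inspect the α, β and carbonyl carbon regions of both portions, allowing for coincident lines. Resolved NH or methoxy proton integrals will provide the ratio. A single set will count as one diastereomer only if added D-leucine analogue gives distinguishable signals. LC-MS will check for symmetrical sulfamides, and chiral HPLC will establish enantiomeric purity.

A mixed lot will be replaced using chemistry that never heats the esters with base. We will convert the aspartate hydrochloride to its sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride in acetonitrile, at 60 °C for 24 hours under an acid-gas trap. The isolated crude chloride and 1.1 equivalents of the leucine ester salt will be ice-cooled in dichloromethane, treated last with triethylamine and given 30 minutes at room temperature.

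Because the scrambling is sparsely documented and its mechanism untested, replacement material must pass the same checks.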